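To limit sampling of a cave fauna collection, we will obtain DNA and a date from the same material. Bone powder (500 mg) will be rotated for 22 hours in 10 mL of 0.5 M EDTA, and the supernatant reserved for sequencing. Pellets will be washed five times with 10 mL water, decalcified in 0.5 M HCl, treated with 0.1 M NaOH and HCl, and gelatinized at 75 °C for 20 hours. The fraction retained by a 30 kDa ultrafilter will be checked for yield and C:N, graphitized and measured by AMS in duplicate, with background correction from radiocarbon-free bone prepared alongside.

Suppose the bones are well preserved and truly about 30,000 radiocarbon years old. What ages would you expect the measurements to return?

EDTA dissolves bone mineral and releases the DNA bound to it, while intact collagen remains largely insoluble. In well-preserved bone, the pellet therefore retains the material needed for dating.

The EDTA does introduce roughly 600 mg of carbon, probably of fossil origin, compared with perhaps 10–20 mg in the recovered collagen, so carryover deserves an estimate. If each wash leaves about 0.5 mL behind, five washes dilute dissolved EDTA roughly three millionfold. Acid and alkali treatments follow, and any remaining EDTA, at about 0.3 kDa, passes through the ultrafilter. Even 1% fossil carbon in the final product would add only about 80 years, and the residue should be far below that.

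Modern carbon is more influential at this age, with 0.1% making a date roughly 300 years too young. However, atmospheric carbon dioxide absorbed by the buffer remains as carbonate or bicarbonate and is driven off by the HCl steps. The radiocarbon-free bone prepared alongside corrects for the small background added during processing.

I would expect ages of about 30,000 radiocarbon years BP, with duplicates agreeing within measurement uncertainty, roughly a few hundred years. Collagen yield may be somewhat lower than from untreated powder, but C:N should fall in the usual 2.9–3.6 range. Taking the DNA first should cause no detectable shift in the dates.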